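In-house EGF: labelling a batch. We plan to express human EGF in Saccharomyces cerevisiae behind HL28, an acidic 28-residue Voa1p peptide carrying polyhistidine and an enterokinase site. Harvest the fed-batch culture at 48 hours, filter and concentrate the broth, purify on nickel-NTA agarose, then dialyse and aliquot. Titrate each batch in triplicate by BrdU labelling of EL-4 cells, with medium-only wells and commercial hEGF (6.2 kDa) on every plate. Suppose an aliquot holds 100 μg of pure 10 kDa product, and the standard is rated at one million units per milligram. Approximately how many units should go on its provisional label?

EGF stimulates cells by binding its receptor one molecule at a time, so activity follows the number of moles of folded growth factor. This procedure has no enterokinase digestion, so the purified product still carries its tag. Only about 6.2 kDa of each 10 kDa molecule is EGF, and the remainder adds weight without adding activity.

Could such an acidic extension also spoil folding or receptor binding? It would have to interfere with the three disulfide bonds or cover the binding surface. However, it is attached to the flexible N-terminus, ahead of the first cysteine and outside the main receptor contacts. EGF generally tolerates additions at this end, and it naturally folds within a much larger precursor. A short, hydrophilic tag should stay out in solution while the EGF domain forms its disulfides in the yeast secretory pathway. It is therefore reasonable to assume about the same potency per mole as the standard, with no need to cleave the tag.

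The aliquot contains 100 μg ÷ 10 kDa = 10 nmol of product, equivalent to 62 μg of untagged hEGF. At 1,000 units per microgram of standard, that gives roughly 62,000 units, or 620,000 units per milligram of fusion protein.

Write **approximately 62,000 units** on the provisional label, with "100 μg HL28-hEGF, equivalent to 62 μg hEGF" beneath it, and enter the measured value once the batch has been titrated.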